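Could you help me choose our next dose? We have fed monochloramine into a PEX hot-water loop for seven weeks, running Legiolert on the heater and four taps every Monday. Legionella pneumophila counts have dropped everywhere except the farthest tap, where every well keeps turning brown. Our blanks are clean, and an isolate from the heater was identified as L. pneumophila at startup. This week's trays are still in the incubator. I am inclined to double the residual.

Hold the dose until you know what is growing at that tap. Another bacterium living there could brown every well each Monday, and neither your heater isolate nor your blanks would reveal it.

Keep all five trays. Under BSL-2 containment, draw ten positive wells at random from each, covering both sizes, or take all if there are fewer. Test them with an L. pneumophila-specific PCR. Ten confirmations out of ten put the true fraction above 74% with 95% confidence.

Where every tested well confirms, report the most probable number (MPN) and how many you checked. Elsewhere, test the other positives and look up the confirmed large and small counts, or call the tray unquantifiable. MPN is nonlinear, so a percentage correction will not work. Streak failed wells onto BCYE agar, retest the colonies, and identify any recurring stranger by 16S sequencing.

Next Monday, take a liter per location and concentrate the spare water for plating and qPCR. Negative plates and occasional qPCR detections beside full trays would suggest interference.

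Mark earlier readings presumptive and choose the dose from confirmed ones. Even if that tap has misled you, Legionella may persist in the loop.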